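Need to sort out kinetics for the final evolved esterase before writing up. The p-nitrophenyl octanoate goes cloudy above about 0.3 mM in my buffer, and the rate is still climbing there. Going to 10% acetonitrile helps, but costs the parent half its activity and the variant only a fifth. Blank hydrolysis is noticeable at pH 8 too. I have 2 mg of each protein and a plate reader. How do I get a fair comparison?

Compare kcat/Km at low substrate, since you can't reach saturation and 10% acetonitrile flatters the variant.

1. Run about 10 to 150 µM substrate in triplicate at a constant 1 to 2% acetonitrile, checking for cloudiness at 600 nm.
2. Use phosphate at pH 7.2 to reduce background, subtracting blanks at every concentration.
3. Start with 1 to 10 nM enzyme, correcting for purity, and measure the first 10% of conversion at 405 nm. Calibrate with p-nitrophenol in identical buffer and volume.
4. Divide the initial slope of rate against substrate by enzyme concentration. If the plot curves, fit Michaelis-Menten, reporting separate constants only if Km falls well within your range.

Report solvent tolerance as a separate improvement. If you need kcat, try the more soluble butyrate, though the ranking may differ.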